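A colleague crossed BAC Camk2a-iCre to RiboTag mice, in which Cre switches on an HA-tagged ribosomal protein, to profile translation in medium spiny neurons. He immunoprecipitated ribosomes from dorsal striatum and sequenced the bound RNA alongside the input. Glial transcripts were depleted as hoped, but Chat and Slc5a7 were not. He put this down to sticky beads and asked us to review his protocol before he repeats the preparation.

Most people would start by washing the beads harder. That cannot remove RNA bound to properly tagged ribosomes, which is the likely source here. This driver is not limited to projection neurons, and about eight in ten striatal cholinergic interneurons should be expected to recombine. Even a short spell of Cre expression switches their tag on for life. The depletion of glial RNA also argues against general stickiness.

He should stain sections from the same cross for HA and choline acetyltransferase (ChAT), then divide double-positive cells by all ChAT-positive cells. A glance at the HA channel will not do, as these neurons make up under 2% of the striatal total. The count matters because the expected fraction is based on sparse evidence, and floxed loci differ.

If most are tagged, he should describe the libraries as including cholinergic interneurons, or change to validated spiny neuron drivers. The same caution applies to follow-up knockouts with this line. An efficiently deleted gene confined to these interneurons would vanish from some 80–90% of them, even if all survived.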